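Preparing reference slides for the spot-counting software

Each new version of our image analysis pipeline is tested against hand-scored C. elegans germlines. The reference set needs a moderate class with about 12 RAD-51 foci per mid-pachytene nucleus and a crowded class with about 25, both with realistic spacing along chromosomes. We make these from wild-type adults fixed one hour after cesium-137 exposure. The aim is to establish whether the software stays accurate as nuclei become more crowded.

Under these conditions, each Gy adds only about 0.7 RAD-51 foci per nucleus, roughly a third of the standard yield of 2 to 2.3 breaks. A crowded class dosed from that yield would hold only about 13 foci, and the software could pass without ever facing a difficult nucleus.

1. Estimate doses as (target foci − 5) / 0.7. This gives 10 Gy for the moderate class and about 30 Gy for the crowded one. Avoid extrapolating far beyond these doses, where the line may fail.

2. Run a pilot at 0, 10, 20, 30 and 45 Gy. The formula reflects one laboratory, and others have had mixed results, so it needs checking on our equipment.

3. Irradiate 22 to 24 hours after L4 and fix one hour afterward, because counts depend on timing. Use at least six gonads per dose across two biological replicates to capture variation.

4. Select mid-pachytene nuclei and reject apoptotic ones. Premeiotic and late pachytene nuclei carry fewer foci, while dying nuclei stain very heavily.

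5. Count by hand in deconvolved stacks taken at 0.2 micrometer steps. Divide the length of any merged track by the mean single-focus diameter so that crowding does not depress the reference count.

6. Interpolate both doses and confirm them in a separate batch. Do not discard slides merely for falling short of predicted break numbers, since well-stained slides do too.

7. Divide traced axes into thirds and look for about 80% of foci in the outer two. Prefer 30 Gy or less, because 60 Gy flattens this pattern toward the uniform 67% and makes spacing unrealistic.

8. Compare software and manual counts within each class. Label both as foci, since their relationship to breaks is unresolved.

9. Recalibrate for any new recovery time, imaging method, tagged strain, or repair or chromatin mutant, as each can alter the count.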